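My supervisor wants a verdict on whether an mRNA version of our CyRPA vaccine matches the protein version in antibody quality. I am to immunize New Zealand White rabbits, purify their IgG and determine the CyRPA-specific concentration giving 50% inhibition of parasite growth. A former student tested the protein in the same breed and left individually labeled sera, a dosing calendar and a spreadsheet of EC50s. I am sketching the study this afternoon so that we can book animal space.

I must immunize a new protein group alongside the mRNA group, randomizing both and the negative controls from one batch. Only those concurrent animals will enter my EC50 ratio. Potency per microgram can move two- to threefold between cohorts, and neither retesting sera nor copying breed and calendar is known to prevent that. The evidence is small-scale, but the student's sera let me check. Changed results on retesting would suggest assay drift or storage damage, whereas stable results that disagree with my protein group would implicate the cohort or vaccine lot.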